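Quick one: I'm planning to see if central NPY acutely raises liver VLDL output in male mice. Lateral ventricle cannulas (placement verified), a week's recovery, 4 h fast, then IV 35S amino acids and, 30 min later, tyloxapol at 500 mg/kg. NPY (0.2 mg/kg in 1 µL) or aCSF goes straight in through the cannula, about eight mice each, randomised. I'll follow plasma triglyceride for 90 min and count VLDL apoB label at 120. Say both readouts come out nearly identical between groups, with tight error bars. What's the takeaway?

My first thought is whether the peptide gets where it needs to go, since the lateral ventricle is farther from the hypothalamus than the third. For a 25 g mouse, the dose is about 5 µg, or a little over 1 nmol. Spread through roughly 40 µL of CSF, that is around 30 µM, while NPY receptors respond at nanomolar concentrations. CSF also flows from the lateral ventricle directly through the third. Tissue concentrations will be much lower, but I would need losses of a thousandfold or more to make underdosing persuasive, and this route is a standard way to elicit NPY feeding. With placement verified, I don't think the injection site explains a null.

Next I wonder whether tyloxapol could hide a difference. At 500 mg/kg it blocks triglyceride clearance, and after a four-hour fast there is little intestinal input, so the plasma slope mainly reflects liver secretion. Blocking removal doesn't cap production, so faster secretion should still give a steeper line. I am assuming that food stays out during sampling, as usual. Ninety minutes is long enough for a rapid neural effect to emerge, and the label has ample time to appear in secreted apoB.

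The two readouts also complement each other. Triglyceride tracks the lipid exported, while labelled apoB tracks newly made particles. If both match, I have no sign of either more particles or more lipid per particle.

I would take the result at face value: this dose of central NPY does not appreciably raise hepatic VLDL triglyceride or apoB output over two hours in fasted male mice, with the confidence interval setting how small an effect could remain. It leaves chronic NPY exposure and other nutritional states open. A feeding response in a separate session would be a cheap confirmation that the batch is active, but I wouldn't expect third-ventricle injection to change the answer.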